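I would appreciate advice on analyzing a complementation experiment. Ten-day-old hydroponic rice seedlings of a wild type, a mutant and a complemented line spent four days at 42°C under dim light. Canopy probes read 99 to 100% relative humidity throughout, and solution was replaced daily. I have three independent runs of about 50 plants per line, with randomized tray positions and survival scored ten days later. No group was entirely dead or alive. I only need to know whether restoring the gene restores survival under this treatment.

Your canopy readings show that the air stayed essentially saturated. At 42°C, that leaves an air vapor pressure deficit below about 0.1 kPa, and dim lamps should add little leaf warming. There was very little pull on the shoots' water.

At moderate humidity, days of such heat can fatally dehydrate seedlings whose roots are submerged. Survival then partly measures water retention, and adding a saturated treatment helps separate that from other protection. Your plants already had those conditions, so proceed with the ordinary analysis.

Tabulate living and dead plants for each tray, and plot the proportions by line and run. Fit a binomial model with line as the predictor and run as a block, allowing for extra variation among trays. Estimate the mutant's difference from wild type, then the complemented line's difference from each, with confidence intervals.

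If the mutant survives poorly, and the complemented line clearly exceeds it and approaches wild type, conclude that restoring the gene rescues survival. State the temperature, duration, lighting and humidity alongside that conclusion.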